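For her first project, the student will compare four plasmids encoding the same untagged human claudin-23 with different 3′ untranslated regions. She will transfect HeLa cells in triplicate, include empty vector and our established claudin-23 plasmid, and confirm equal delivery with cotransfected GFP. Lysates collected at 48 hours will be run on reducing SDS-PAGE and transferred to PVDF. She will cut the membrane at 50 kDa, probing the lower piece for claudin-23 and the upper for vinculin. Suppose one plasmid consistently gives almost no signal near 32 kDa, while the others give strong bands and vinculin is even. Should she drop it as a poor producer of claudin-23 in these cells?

The question is whether that plasmid could be making plenty of claudin-23 that her blot misses. Claudins are hydrophobic membrane proteins that can extract poorly, aggregate on heating or run as SDS-resistant oligomers, and anything above 50 kDa would end up on the piece probed only for vinculin. However, all four plasmids encode the same polypeptide, expressed in the same cells and processed the same way. The strong bands from the others show that this protein dissolves, transfers and runs as a monomer under her conditions. Even if much higher expression encouraged aggregation, you would expect extra material above a substantial monomer band, with little reason for the monomer to vanish.

A 3′ UTR can sometimes influence where a protein goes or which partners it binds, but reducing SDS treatment erases most such differences. To fool her, this UTR would have to drive nearly all the protein into an insoluble or unrecognizable form. Nothing here suggests that, whereas changing mRNA stability or translation is exactly what 3′ UTRs commonly do.

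The ordinary technical explanations are covered. Empty vector and your established plasmid identify the band, GFP argues against failed delivery, vinculin excludes underloading, and consistency across triplicates makes a local transfer fault implausible. A cloning defect or poor DNA preparation could mean that the UTR itself is blameless, but that would matter for a claim about mechanism, and she is only choosing which plasmids to keep. Likewise, an early burst of expression that has disappeared by 48 hours is unlikely with the same protein and would be of little use anyway.

Yes, she should drop it as a poor producer in HeLa cells under these conditions. The risk of discarding a good plasmid is small and does not justify another experiment.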